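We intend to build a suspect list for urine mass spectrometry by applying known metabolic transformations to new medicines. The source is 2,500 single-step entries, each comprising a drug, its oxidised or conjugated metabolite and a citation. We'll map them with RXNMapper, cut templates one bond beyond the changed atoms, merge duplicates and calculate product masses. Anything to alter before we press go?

Best answer: Your templates depend on inferring what moved, from entries that leave out where the added material came from. Such inference can turn a simple addition into an apparent transfer between two parts of the original object.

Here, a drug's carbonyl oxygen could be mapped onto the metabolite's new hydroxyl. The resulting template would demand a carbonyl that has nothing to do with the reaction. It would skip medicines lacking that group, leaving real metabolites off your list.

Alter the mapper. On pairs without co-reactants, RXNMapper identifies the exact site substantially less often than maximum common substructure (MCS) alignment, and is partly right about three times as often, probably because it places existing atoms in added groups. LocalMapper is as accurate as MCS, so machine learning as such isn't the trouble.

Align with MCS and, for simple additions, centre each template on the atom gaining a neighbour. The benefit to templates still needs checking, so compare a random batch from each method with hand-marked sites. Sound addition templates should show a group arriving, with distant oxygens left in place.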